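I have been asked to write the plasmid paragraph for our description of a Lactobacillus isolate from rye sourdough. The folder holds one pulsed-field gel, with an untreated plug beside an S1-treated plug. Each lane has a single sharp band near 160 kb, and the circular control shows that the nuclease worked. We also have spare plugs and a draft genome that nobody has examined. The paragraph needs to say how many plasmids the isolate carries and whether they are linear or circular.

Writing "one linear plasmid" could get both number and shape wrong. A circle near 160 kb could stay in the untreated well, then land on the visible band once S1 opens it. My control cannot exclude that. Some circles also band untreated, so linearity is unproven.

I will search the draft for contigs that do not join the chromosome, especially those with replication genes, and test candidate circles by outward PCR and junction sequencing.

The deciding experiment is a Southern blot of both lanes with the wells left on. I need a unique probe for each candidate, checked for cross-hybridization. If one marks the band in both lanes while another moves from well to band after S1, two plasmids share that position.

For shape, I will cut each replicon once, far from any putative ends. One full-length fragment means a circle, and two shorter ones mean a linear molecule, though my probe may detect only one.

For now I can write, "At least one plasmid of approximately 160 kb, possibly linear; a co-migrating plasmid cannot be excluded."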